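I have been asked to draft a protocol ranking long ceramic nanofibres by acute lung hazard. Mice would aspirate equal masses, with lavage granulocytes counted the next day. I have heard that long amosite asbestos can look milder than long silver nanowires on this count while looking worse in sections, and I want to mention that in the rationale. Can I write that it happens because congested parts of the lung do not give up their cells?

No, that would turn a candidate explanation into a finding. I can write that, a day after 50 μg, long amosite causes worse lesions in mice than 14 μm silver nanowires and can still yield fewer lavage granulocytes. I can also say outright that lavage takes only free airspace cells and does not register tissue thickening. Congestion may be holding cells back, but it is also possible that the count is right and the lesions consist mainly of other cells. Differences between animals or uneven dosing could play a part.

For my ceramics, a reversal is something to look for, so the protocol needs a direct comparison. I will use well-replicated groups with vehicle and a long-fibre control. Beside each mass I will give the fibre number, calculated for uniform fibres as mass / (density × π × diameter² × length / 4).

The essential step is to wash one lung, write down the fluid recovered, and have the unwashed lung scored blind for lesions. I will stain both for neutrophils. If a low-count fibre leaves a greater fraction behind after washing, I will have support for undercounting. If even its unwashed lung holds few, that will suggest injury out of step with granulocyte recruitment.

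Matching orders would let me rely on lavage. With conflicting orders, I would first try presenting both and leaving the affected pairs unranked, without claiming greater accuracy for that. I could then use two identically dosed sets of mice. One would get three washes with 800 μl of ice-cold sterile saline. The other would have unwashed lungs instilled with 10% formalin, fixed for 4 hours and paraffin embedded, with 4 μm sections from all lobes stained with haematoxylin and eosin.

My rationale will describe the reversal and offer congestion as one possibility, and I will schedule the check before requesting extra mice.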